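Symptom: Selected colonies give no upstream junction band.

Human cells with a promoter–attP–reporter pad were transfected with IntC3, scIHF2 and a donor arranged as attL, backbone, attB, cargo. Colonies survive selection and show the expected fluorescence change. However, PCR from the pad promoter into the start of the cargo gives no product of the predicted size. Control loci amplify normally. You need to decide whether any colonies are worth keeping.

Likely cause: The primers assume entry through attB. When attL is also available, IntC3 tends to use it and integrate the complete plasmid. Several kilobases of backbone then lie between your primers, and a short PCR fails even in a targeted clone.

Remedy: Keep the colonies and redraw the locus with the donor opened at attL. It should read promoter, attP, backbone, unused attB, cargo, attL, reporter. Retest with a promoter primer facing a nearby backbone primer, and with a distal cargo primer facing a reporter primer. In the same run, test the junctions predicted for whole-plasmid attB entry and for a circle that has lost its backbone. Many colonies may be negative for everything, since phenotype does not prove targeting.

Confirmation: Subclone, sequence both junctions, check internal order by PCR, and assess copy number with a Southern fragment reaching the flank. The preference has been characterized in only one setting, so let these results decide.

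Prevention: Leave attL out whenever entry must occur through attB.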